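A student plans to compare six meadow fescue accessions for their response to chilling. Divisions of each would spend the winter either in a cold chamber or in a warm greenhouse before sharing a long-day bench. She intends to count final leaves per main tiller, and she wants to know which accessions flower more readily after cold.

**Question 1. Would equal leaf counts show that an accession ignores cold?**

They would not settle it. Leaf number works in winter cereals, but in greenhouse timothy clones it usually stays nearly constant even when cold greatly accelerates heading or is necessary for it. That mismatch is not established in fescue, so she should record heading too, which adds little work.

**Question 2. How should she collect those records?**

She should move both groups into long days together, note heading dates, and list non-heading plants separately. Stems without heads do not count as flowering. A stated 16 h day is a reasonable starting point, borrowed from timothy, where 12 h prevents flowering and 20 h can hide a cold requirement. She should also repeat the run.

**Question 3. What should she conclude from the two measurements?**

If leaf number falls wherever cold promotes heading, she can use the counts for this material. If counts stay level while chilled plants head sooner, more fully or alone, she should call those accessions responsive and classify by heading.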